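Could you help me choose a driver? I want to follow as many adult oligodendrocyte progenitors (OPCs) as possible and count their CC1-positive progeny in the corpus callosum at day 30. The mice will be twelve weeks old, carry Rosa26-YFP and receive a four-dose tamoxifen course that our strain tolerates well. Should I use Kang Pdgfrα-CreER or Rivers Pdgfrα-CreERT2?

Tamoxifen toxicity is what most people would ask about, but your strain handles that course well. My own question about a very efficient driver is whether its labeling stays within the lineage, since that depends on the reporter it is paired with too.

With Tau-mGFP, Kang can label so much of the CNS that single OPCs disappear from view, and cutting back to one dose does not rescue it. Someone using that reporter should trace with Rivers and verify the phenotype using Kang and EdU.

You have Rosa26-YFP, though, which is precisely the partner with which Kang is established as OPC-specific. Use Kang, and expect to label about 90% of OPCs, compared with 45–50% for Rivers. Give your normal four doses and count the cells positive for both YFP and CC1 at day 30.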